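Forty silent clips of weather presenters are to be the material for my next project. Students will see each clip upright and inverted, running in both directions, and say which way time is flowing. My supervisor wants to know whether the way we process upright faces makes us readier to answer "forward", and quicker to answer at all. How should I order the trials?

Ordinarily I'd shuffle everything, but that alone can't answer this question. Upright faces get more "forward" answers and slightly faster responses in mixed sequences, yet not evidently in separate blocks. Their sensitivity advantage holds in both. Whether mixing causes the discrepancy is unproven, so I'll test it.

Alongside a shuffled group, I'll run a group with one block per orientation, half starting upright and half inverted. Student pool, clips, trial counts and exclusions will match. I'll test the arrangement-by-orientation interaction on bias and log response time, and report any reliably shrinking gap as design-dependent.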